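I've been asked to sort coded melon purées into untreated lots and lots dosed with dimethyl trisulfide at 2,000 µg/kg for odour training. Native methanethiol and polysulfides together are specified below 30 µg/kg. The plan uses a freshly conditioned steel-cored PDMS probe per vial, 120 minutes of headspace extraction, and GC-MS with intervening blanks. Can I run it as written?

Carryover is the obvious worry, but fresh probes and blanks cover it. More interesting is whether the sampler could make my target, since reactive compounds can change into their relatives during collection. Steel-cored probes, even with carbon coatings, can miss methanethiol and may swell the trisulfide peak, perhaps through oxidation. Reports conflict, so for native levels I'd check with a thiol-only spike and try a thin film plus one glass-jacketed PDMS bar, in static headspace for 150 minutes at 40 °C, desorbed together.

Conversion may well happen here, but it's limited by the thiol available. Even converting all of it would give only tens of µg/kg against a dose of 2,000. No untreated lot could pass for a dosed one. I'll keep the probes, extract for 120 minutes, and sort by trisulfide peak.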